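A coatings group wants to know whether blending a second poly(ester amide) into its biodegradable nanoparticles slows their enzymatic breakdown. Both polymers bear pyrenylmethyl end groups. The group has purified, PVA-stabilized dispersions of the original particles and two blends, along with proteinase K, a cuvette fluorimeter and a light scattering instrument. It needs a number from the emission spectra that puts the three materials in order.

Begin with what the detector collects. Each spectrum sums the emission of labels in intact particles and in degradation products. Dividing two bands cancels overall brightness, so excite at 339 nm and define R = I(387)/I(376).

Initially only intact particles contribute. For polar poly(ester amide)s, they give about 0.61, much like pyrene in water, perhaps because the labels are hydrated or near the surface. The assumption of a nonpolar core, and the fall it predicts, therefore fails. As products accumulate, R moves up to about 0.67–0.69, making ΔR = R(t) − R(0) the useful quantity.

If the products never changed, ΔR would simply approach a plateau. However, they may aggregate or otherwise evolve, and R can turn downward while particles remain. It follows that ΔR cannot be converted to a degraded fraction and that endpoints can misorder the materials. The timing of the turn is still informative. Measure frequently at 37 °C beside enzyme-free controls, and take a later maximum to mean slower breakdown.

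This reasoning is untested for blends, and less polar ones could respond in the opposite direction. Check each with 2 mM NaOH for 24 hours at 37 °C, and compare the ranking with the loss of scattering counts at fixed detector settings.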